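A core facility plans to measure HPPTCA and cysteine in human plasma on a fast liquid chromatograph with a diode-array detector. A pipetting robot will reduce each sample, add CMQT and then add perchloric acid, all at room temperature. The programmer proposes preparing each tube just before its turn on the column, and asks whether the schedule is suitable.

Question 1: What would this schedule miss?

It would miss much of the HPPTCA signal, which in CMQT-labelled human plasma keeps developing for some five hours after acidification.

Question 2: Would constant cysteine areas show that the reaction was over?

They would not, because cysteine is labelled in minutes and changes little while HPPTCA rises.

Question 3: How should the robot be programmed?

Have it label and acidify samples and calibrators as a batch, then park them at room temperature for five hours. Centrifuge afterwards and inject over the next 48 hours, during which the derivative is stable.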